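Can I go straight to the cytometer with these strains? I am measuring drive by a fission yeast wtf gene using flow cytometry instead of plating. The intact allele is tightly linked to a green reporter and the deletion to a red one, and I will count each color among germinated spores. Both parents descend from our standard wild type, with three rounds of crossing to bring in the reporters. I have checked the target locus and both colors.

Those three rounds of crossing matter, because each meiosis was a chance for another wtf gene to copy part of your driver by gene conversion. The altered paralog can become an antidote that rescues red spores, pulling the green fraction toward 50%. Common ancestry does not exclude this, and counting more cells only measures the suppressed ratio more precisely.

Before mating, rank the other wtf proteins by similarity to your driver's poison. Give priority to close antidote-only genes, including imperfect matches. In the two finished reporter strains, amplify these and the target from unique flanking DNA and Sanger-sequence each whole gene. Band sizes miss substitutions, and short reads can map to the wrong copy.

Align each allele with its reference, the other parent's allele and the driver. Look for driver-derived tracts, especially in the last exon, and for changed repeat counts or C-terminal residues. If you find a suspect, use another verified stock or delete that locus in both parents. Nobody knows how often these suppressors arise, and sequence only nominates them, so compare crosses with and without the suspect.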